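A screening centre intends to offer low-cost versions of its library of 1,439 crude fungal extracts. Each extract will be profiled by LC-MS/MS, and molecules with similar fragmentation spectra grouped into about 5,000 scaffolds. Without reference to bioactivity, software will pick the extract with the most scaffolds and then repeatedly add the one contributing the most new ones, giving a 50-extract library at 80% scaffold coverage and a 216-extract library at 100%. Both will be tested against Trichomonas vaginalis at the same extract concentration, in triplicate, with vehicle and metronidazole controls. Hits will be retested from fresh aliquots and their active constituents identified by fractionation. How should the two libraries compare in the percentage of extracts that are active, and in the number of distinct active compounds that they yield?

The 50-extract library should have the higher percentage of active extracts, while the 216-extract library should yield more distinct active compounds, though probably far fewer than four times as many.

Both predictions follow from the order of selection. The same procedure builds both libraries, so the first 50 extracts are also in the larger one. Those 50 cover about 4,000 scaffolds, contributing an average of 80 new ones each. The other 166 add only about 1,000, or roughly six each. Early picks tend to be chemically rich, whereas late picks may be quite ordinary extracts included for one or two rare scaffolds. At the same extract concentration, a richer mixture generally has more chances of containing a potent inhibitor. Adding the later extracts should therefore pull the hit rate down towards that of the whole collection.

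One might ask whether each constituent of a rich extract is too dilute to register. This could hide some weak actives, but scaffold count largely reflects how many minor metabolites accompany the major ones, and potent compounds can act as small fractions of a mixture. It is more likely to soften the advantage than reverse it. The later extracts will also produce hits, since they contain many previously covered scaffolds as well as their few new ones. The direction of the difference is thus a reasonable expectation, but its size cannot be calculated from coverage.

The comparison of compound numbers is more certain. The larger library includes every active compound in the smaller one, so it cannot yield fewer, apart from experimental variation. It also adds 25% more scaffolds, further analogues within shared scaffolds, and extracts in which a previously scarce compound is abundant enough to detect. Many of its additional hits will nevertheless be rediscoveries.

The centre should offer the 50-extract library for the most hits per assay, and the 216-extract library for the widest range of active compounds.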